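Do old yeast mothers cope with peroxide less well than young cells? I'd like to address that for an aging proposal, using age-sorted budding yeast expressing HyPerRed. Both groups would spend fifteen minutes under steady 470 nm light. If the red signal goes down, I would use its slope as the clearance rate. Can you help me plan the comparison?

That slope won't measure clearance. In yeast under steady blue light, HyPerRed starts falling after a couple of flat minutes even while peroxide accumulates, likely because bleaching dominates.

Prepare young and old cells expressing the peroxide-insensitive C199S probe too, and image them exactly like your sensor cells. Normalize each cell to its brightness before exposure, then divide each sensor value by the normalized C199S mean for the same age group, time and intensity. Given equal fractional dimming of the probes, values above 1 mean peroxide has increased. Base your age comparison on how far that ratio rises in each group.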